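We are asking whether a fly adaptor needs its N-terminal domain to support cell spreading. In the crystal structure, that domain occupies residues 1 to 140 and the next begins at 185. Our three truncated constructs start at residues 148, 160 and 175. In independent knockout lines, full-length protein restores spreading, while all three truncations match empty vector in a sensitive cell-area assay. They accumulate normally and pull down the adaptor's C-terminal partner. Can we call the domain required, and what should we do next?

A set of inactive truncations can arise because something necessary was removed, or because each cut left part of a fold that disables the remaining protein. The second explanation matters when the endpoints lie inside a domain, and a longer deletion can then restore function. Your constructs all start in the linker between residues 140 and 185. None retains any of the first domain, so you have already tested the remainder alone at three boundaries.

Go ahead with the usual reading. Normal accumulation argues against a shortage of protein, and partner binding supports a folded remainder. Report that the domain is required for spreading in these cultured cells, showing each construct as a percentage of full-length rescue with the empty-vector baseline subtracted.

Next, find out which part of the domain does the work. Choose conserved, exposed positions from the structure and make short alanine substitutions in the full-length adaptor. Check abundance and repeat the spreading assay. Substitutions that impair rescue while preserving expression will point to candidate functional surfaces.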